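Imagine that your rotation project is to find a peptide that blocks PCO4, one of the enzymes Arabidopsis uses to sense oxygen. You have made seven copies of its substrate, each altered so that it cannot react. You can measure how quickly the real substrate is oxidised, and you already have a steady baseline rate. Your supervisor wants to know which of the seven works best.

Your instinct will be to let enzyme and blocker sit together first. With these mimics, that can multiply PCO4's speed several times, possibly by leaving it in a more active shape. Your inhibitor then looks like an activator, and a buffer control won't rescue you, because it never met the mimic. So deliver candidate and substrate in one addition. Divide that rate by the corresponding vehicle rate, and look for values below one beyond control scatter. Give preincubation its own wells and controls, and treat it as a separate question.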